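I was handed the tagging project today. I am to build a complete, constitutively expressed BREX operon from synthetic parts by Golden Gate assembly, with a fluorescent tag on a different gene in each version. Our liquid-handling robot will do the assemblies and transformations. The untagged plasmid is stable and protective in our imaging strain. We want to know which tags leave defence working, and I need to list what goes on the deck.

The default run transforms a cloning strain first, which could leave me with only disabled operons if those cells cannot tolerate active BREX. I might then blame the tags. Golden Gate offers no escape, because any selection happens after the DNA enters the cell. I will load competent imaging cells instead, transform the reactions directly, and sequence whole plasmids. There is little evidence on which strains are affected, so I will include an untagged assembly. If it also returns with assorted defects, I will reconsider the host before rerunning the plate.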